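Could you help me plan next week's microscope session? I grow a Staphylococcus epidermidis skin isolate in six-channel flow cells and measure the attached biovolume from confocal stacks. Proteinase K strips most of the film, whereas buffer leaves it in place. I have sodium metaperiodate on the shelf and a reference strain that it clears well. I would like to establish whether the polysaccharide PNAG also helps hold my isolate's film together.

Most people would perfuse periodate next, but PNAG-dependent films can survive it even when the reference clears, probably because oxidation leaves the backbone uncut.

Instead, fill parallel channels with PNAG-cleaving dispersin B (20 µg/ml, 30 minutes, 30°C) or buffer, rinse identically, and compare biovolumes. Include known PNAG-dependent and PNAG-independent strains. Loss beyond replicate variation means your film needs both PNAG and protein.

Some labs never encounter this resistance, so give periodate its own channels and see whether it misses what the enzyme detects.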